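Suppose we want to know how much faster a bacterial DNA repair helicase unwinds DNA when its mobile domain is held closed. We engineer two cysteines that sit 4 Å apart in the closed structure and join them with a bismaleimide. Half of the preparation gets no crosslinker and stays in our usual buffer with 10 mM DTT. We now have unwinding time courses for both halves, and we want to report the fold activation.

Cysteines this close can form a disulfide by themselves, and it may survive 10 mM DTT. You should therefore expect the untreated half to behave as already locked. If a fraction f is locked, activities add, and both links work equally well, the apparent activation cannot exceed 1/f. A half-locked control caps it at twofold.

To get a real baseline, assay untreated mutant, crosslinked mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The bismaleimide resists reduction, so a loss confined to the untreated mutant points to a disulfide opening. If all three decline, suspect general inhibition.

Choose the lowest concentration and shortest incubation that bring the untreated-to-crosslinked ratio to a low plateau. An untested starting point is 100 mM at pH 8 for 30–60 minutes at room temperature. Keep your chosen concentration in both reactions, since dilution may let the bond return.

You may need more than 50 mM, but that guidance rests on indirect evidence from one helicase. Confirm your own protein's redox state by acid quenching, denaturing alkylation and mass spectrometry.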